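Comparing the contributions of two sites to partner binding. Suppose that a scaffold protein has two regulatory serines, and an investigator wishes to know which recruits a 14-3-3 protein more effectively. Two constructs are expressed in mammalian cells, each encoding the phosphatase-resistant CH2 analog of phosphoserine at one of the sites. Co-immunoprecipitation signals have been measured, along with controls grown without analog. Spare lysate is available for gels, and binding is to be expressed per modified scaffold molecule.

The comparison depends on each construct's incorporated fraction, because a poorly filled site can pass for a weak binding site. Total full-length scaffold is no substitute, as similar amounts may be made without analog.

Phos-tag electrophoresis supplies the fraction, provided that the run is short. The phosphonate's higher second pKa would suggest a small shift requiring prolonged separation. Yet the analog form can migrate much more slowly than even the phosphoserine form, and runs that resolve phosphoserine from serine can disperse its band. Incorporation is then underestimated and binding per modified molecule exaggerated.

For each site, serine, phosphoserine and analog standards are first prepared in E. coli. They are essential because the evidence for this migration order is limited and no general shift ratio exists. They are loaded alongside lysates from cultures with and without analog, ideally over a range of doses. Wild-type scaffold from the same cells reveals bands caused by native phosphorylation.

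An 8% gel run at 25 mA for about 100–120 minutes is a suitable first attempt. The time is adjusted to the minimum that yields a compact, isolated analog band, and is reduced if smearing occurs. Serine and phosphoserine are allowed to travel together, and any need to distinguish them is met with another, longer gel.

After transfer of the complete resolving gel, the upper band is assigned by its match to the standard and its dependence on analog. The band intensities give:

f = upper / (upper + lower)

Values well below one are expected. Provided that binding in the no-analog control is negligible, the sites are compared using:

binding per modified molecule = partner signal / (f × recovered scaffold signal)

Two checks complete the analysis. The bands should coincide on conventional SDS-PAGE, and tandem mass spectrometry should confirm the residue, with the search covering analog, phosphoserine, serine from dephosphorylation and glutamine from amber readthrough.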